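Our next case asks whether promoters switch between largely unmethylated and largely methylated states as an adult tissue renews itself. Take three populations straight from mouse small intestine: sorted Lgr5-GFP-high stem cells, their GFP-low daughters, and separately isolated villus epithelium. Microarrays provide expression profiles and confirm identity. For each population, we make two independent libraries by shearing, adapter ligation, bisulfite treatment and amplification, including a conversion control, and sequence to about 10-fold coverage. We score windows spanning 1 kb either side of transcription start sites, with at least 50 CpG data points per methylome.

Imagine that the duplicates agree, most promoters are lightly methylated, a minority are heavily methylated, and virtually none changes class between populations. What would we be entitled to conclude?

Let's draw the effect we are looking for: a promoter moving from perhaps 10% methylation to 80%. Could shallow sequencing hide that? With 50 independent CpG observations, our standard error is at most about seven points. CpGs on the same read are correlated, so the worst windows will be noisier, but a typical 2 kb window at 10-fold coverage holds roughly a hundred or more fragments. A 70-point shift is far beyond that noise, which would in any case tend to create apparent switches. Our duplicates agree, and we see both classes, so the assay evidently separates the two states.

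Next we can ask what averaging hides. A 200 bp element could lose its methylation while barely moving the window, especially beside a CpG island that supplies most of the observations. That limits what we can say about small elements, but a promoter-wide switch necessarily involves most of those CpGs and would show up.

Could we be comparing the same cells three times? Neighbouring GFP gates will overlap somewhat, but shrinking a 70-point difference to 20 would take roughly a third of each fraction being the other cell type. The expression profiles confirm distinct identities, and villus is isolated separately, so mixing on that scale is not a credible explanation.

We are therefore entitled to conclude that, among the promoters with adequate coverage, broad methylation states are essentially stable as Lgr5 stem cells give rise to daughters and villus epithelium. Where the arrays show genes turning on or off, they do so without wholesale switching of promoter methylation. We leave open modest shifts, changes at individual CpGs or distal enhancers, and changes confined to rare villus cell types, but the question we asked has a sound negative answer.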